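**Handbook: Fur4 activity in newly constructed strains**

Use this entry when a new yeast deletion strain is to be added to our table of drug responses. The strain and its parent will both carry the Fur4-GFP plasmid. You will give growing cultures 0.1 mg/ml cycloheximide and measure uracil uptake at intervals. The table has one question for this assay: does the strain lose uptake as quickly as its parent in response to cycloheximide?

Cycloheximide is a problem when it is used to hold synthesis still while recycling is measured. At this dose, it prevents detectable return of plasmid-expressed Fur4-GFP in starved and refed *vps37Δ* cells, so that experiment needs promoter shutoff without the drug. Here the response to cycloheximide is itself the quantity wanted, and the ordinary procedure is right.

1. Grow both strains to the same exponential-phase density under identical expression conditions. Nutrition and growth phase affect how much permease is at the surface.

2. Include a known internalization mutant. Its slow loss of uptake shows that the assay can reveal a delay.

3. Measure uptake in every culture just before treatment. Strains may start with different activities, so each needs its own baseline.

4. Split each culture, adding cycloheximide to 0.1 mg/ml in one half and solvent alone to the other. The solvent half shows any change caused by time or handling.

5. Sample all cultures at matching times, keeping the labeled uracil pulse brief and constant. Filter and wash promptly, so that the counts reflect transport activity at the time of sampling.

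6. Subtract background and plot uptake as a percentage of the starting value. Repeat with independent cultures, because a strain difference must be judged against ordinary variation.

7. Name the stimulus when you record the result. Cells lacking Ubp2, for example, lose uptake normally in cycloheximide, yet keep Fur4-GFP at the surface longer than wild type when uracil alone is the trigger.

No starvation or recovery arm is needed to fill in this table. Run the drug time course as written, and if the curves agree and the control lags, enter "normal loss of uptake in response to cycloheximide."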